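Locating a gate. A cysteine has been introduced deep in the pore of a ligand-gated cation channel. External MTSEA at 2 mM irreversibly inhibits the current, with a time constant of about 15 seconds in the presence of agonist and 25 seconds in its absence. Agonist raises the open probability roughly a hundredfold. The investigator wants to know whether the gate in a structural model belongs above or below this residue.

Placing the gate below the residue now would treat similar rates as proof of similar access, although both may be near a ceiling. Millimolar MTSEA can nearly saturate modification, apparently because bound reagent waits for a slow movement that exposes the cysteine. The rates would then say little about entry into the pore.

Repeat both measurements at widely separated concentrations, such as 2 and 0.1 mM, at fixed pH. For each state, fit τ = τmin(1 + K/C) by plotting the time constant τ against inverse active concentration, 1/C. Leave the intercept free. It estimates the shortest attainable time constant, τmin, while slope divided by intercept gives K, the concentration for half the maximal rate. If K is a tenth of the starting concentration, tenfold dilution only about doubles τ.

Keep diluting until both rates respond, and check that their ratio holds. Only then compare it with the hundredfold change in open probability and position the gate. Evidence for saturation is limited and its mechanism unproven, so test each residue. A negligible intercept justifies ordinary bimolecular analysis.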